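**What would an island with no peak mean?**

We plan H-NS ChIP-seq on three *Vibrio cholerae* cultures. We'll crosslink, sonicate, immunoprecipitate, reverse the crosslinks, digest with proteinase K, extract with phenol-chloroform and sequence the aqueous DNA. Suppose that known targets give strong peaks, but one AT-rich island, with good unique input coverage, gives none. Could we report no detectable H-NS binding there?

**Best answer**

You discard part of an extraction, so ask whether that step sorts DNA by the property you're measuring. If it does, the very molecules you want can vanish and be scored as absent.

That is the probable trouble in IPOD-HR, which collects crosslinked complexes at the phenol-chloroform interphase. There, *V. cholerae* H-NS regions often come out depleted, so one must call negative domains too and verify them before polymerase subtraction.

But a protein can steer DNA between phases only while attached to it. You reverse the crosslinks and digest the protein first, so phenol meets bare DNA, which enters the aqueous layer whatever once bound it.

So yes. Call enrichment over input as usual, and report no detectable H-NS binding at that island under your growth conditions.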